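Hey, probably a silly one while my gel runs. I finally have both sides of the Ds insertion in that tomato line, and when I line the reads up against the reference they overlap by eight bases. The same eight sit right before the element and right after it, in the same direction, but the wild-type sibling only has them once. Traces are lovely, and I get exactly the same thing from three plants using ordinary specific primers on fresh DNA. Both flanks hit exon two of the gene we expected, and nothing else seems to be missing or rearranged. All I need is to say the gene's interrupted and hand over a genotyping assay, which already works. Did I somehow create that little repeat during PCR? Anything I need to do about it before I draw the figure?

No, you didn't create it. That's the normal eight-base target site duplication that Ds makes when it inserts. The transposase cuts the two strands at staggered positions, and filling the gaps leaves one copy on each side, in the same direction. It's good evidence that your two flanks belong to one clean insertion.

There's nothing more to do at the bench, so you can say that exon two is interrupted and hand over the assay.

For the figure, draw Ds in exon two with its orientation marked, box the eight bases on either side, and show the single copy in the wild type. Add the genotyping primers, and give the coordinates of the duplicated bases and the assembly version in the legend so the position is unambiguous.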